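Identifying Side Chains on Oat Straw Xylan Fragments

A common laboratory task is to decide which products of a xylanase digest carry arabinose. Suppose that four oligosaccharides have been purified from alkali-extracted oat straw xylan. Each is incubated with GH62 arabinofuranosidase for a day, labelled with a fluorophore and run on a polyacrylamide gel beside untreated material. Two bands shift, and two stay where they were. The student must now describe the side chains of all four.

Digest a fresh aliquot of each fragment with GH51 before calling any of them arabinose-free. Arabinose or glucuronic acid on an adjoining xylose can protect a single arabinose from GH62, despite generous enzyme and time, while leaving it accessible to GH51. A shift with both enzymes therefore suggests isolated arabinose, and a shift with GH51 alone suggests a substituted neighbour. If neither acts, arabinose may be absent or capped by another sugar. Few enzymes have been examined and reports conflict, so verify your pair on standards with spaced and adjacent side chains.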